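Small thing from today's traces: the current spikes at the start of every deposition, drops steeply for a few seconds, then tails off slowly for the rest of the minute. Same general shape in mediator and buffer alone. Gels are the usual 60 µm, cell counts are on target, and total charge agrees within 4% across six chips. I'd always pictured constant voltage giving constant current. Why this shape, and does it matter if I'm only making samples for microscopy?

That shape is normal, and it's no problem for your microscopy samples. Constant voltage gives constant current through a simple resistor, but here the current depends mainly on how fast mediator reaches the electrode. You're seeing three overlapping stages:

1. The initial spike includes charging of the electrode's interface with the solution, which acts like a capacitor. This usually finishes within a fraction of a second.
2. The steep drop comes as the mediator nearest the surface is oxidized and depleted.
3. The slow tail develops as fresh mediator has to diffuse in from farther away. For simple diffusion, current falls as one over the square root of time (the Cottrell relation), so quadrupling the time halves it. Thiols regenerate the mediator, which can hold the tail higher.

None of these stages needs a gel, which is why mediator and buffer give the same shape. With 60 µm films, cell counts on target and charge within 4%, I'd change nothing. Save one of today's traces as a reference, since a sudden departure from it is a handy warning of a loose clip or bubble.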